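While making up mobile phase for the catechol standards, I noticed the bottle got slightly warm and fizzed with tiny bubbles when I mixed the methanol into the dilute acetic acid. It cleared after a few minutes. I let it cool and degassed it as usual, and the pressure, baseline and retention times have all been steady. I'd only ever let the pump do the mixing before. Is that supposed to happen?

Yes, that's entirely normal. Mixing methanol with water releases heat, and the mixture holds less dissolved air than the two liquids did separately, so the excess comes out as tiny bubbles. The acetic acid isn't reacting to make gas. You hadn't seen it before because the pump mixes small volumes out of sight, usually after the solvents have passed through a degasser.

Letting it cool and then degassing was exactly right, and your steady pressure, baseline and retention times show that the batch is fine. Carry on with your catechol standards.

A few habits help when you premix by hand:

- Measure the methanol and the aqueous part separately, then combine them. The mixture contracts by a few percent, so topping up to a mark gives a different composition.
- Leave the cap loose until the bubbling stops, then keep the bottle closed to limit evaporation.
- Keep degassing brief, with about 5 to 10 minutes of sonication or a short spell under vacuum, because prolonged vacuum strips out methanol.

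You may see a small, consistent difference in retention time between hand-mixed and pump-mixed mobile phase at the same nominal ratio. That is normal too, so just run the standards and samples with the same preparation.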